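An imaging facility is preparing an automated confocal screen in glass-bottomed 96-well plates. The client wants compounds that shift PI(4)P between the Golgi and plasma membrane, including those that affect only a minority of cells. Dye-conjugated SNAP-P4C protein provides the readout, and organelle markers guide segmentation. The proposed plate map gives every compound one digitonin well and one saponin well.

Stain every well with 500 nM probe in 0.5% saponin and 5% BSA for 45–60 minutes on ice. P4C then reports Golgi, plasma membrane and endosomes together. Paired detergents are an antibody requirement.

To see why this matters, approximate a cell's background-subtracted means as G = a × Golgi lipid and M = b × surface lipid, where a and b are detection efficiencies. G/M then tracks its available lipid ratio, scaled by the unknown a/b. Separate wells never supply G and M for one cell, and dividing their averages obscures minority responses.

Before staining, add 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde, PBS) for 20 minutes at ambient temperature, rinse twice, quench for 20 minutes (50 mM ammonium chloride, PBS), and wash cold. Washing and staining use 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2. Afterwards, wash cold three times, post-fix (2% paraformaldehyde, 10 minutes iced, 10 ambient), quench and rinse.

Quantitative validation is thin, so confirm that GSK-A1 raises G/M and PI4KIIIβ-IN-10 lowers it.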